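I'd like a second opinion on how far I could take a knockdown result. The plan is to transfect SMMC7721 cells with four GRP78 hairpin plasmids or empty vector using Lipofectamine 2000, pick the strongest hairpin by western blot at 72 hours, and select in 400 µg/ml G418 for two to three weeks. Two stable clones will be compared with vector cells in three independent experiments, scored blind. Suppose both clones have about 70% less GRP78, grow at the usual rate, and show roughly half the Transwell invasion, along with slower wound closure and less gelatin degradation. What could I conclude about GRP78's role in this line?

A hairpin is processed into a short guide RNA that lowers its target through sequence pairing. In a stable clone, you then see the consequences of living with less of that protein for weeks. GRP78 is a major endoplasmic reticulum chaperone that also restrains the unfolded protein response, so those consequences can include adjustments in other chaperones.

That raises the question of whether GRP94 could be behind the phenotype. Despite their similar names, GRP78 belongs to the HSP70 family and GRP94 to the HSP90 family, and their sequences are unrelated, so there is no particular reason for your hairpin to silence both. The more plausible change is a compensatory rise in GRP94. That would itself be a consequence of lowering GRP78, and it would be more likely to cushion the loss than to cause it. It might belong in an account of the mechanism, but it would not undo the finding.

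The rest of the result would be coherent. Agreement between two clones makes an integration-site effect or clonal quirk less likely, and normal growth means that a shortage of cells is a poor explanation for halved invasion or slower closure. The wound assay points to reduced movement and the gelatin assay to reduced matrix breakdown, both of which would lower Transwell invasion.

You would therefore have good evidence that GRP78 supports invasion in this line in culture, probably by contributing to both motility and matrix degradation. I would write that stable knockdown of about 70% roughly halved invasion, slowed wound closure and reduced gelatin degradation without affecting growth. As both clones share one hairpin, a second hairpin or a rescue would be the usual step from that evidence to a firm causal claim. How GRP78 produces these effects would be the next question to pursue.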